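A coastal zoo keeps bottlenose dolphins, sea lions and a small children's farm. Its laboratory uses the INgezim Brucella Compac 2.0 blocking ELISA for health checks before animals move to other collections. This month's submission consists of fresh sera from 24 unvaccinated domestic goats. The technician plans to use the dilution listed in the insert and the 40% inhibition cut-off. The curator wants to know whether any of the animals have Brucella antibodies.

Begin by checking the species on the submission form against those for which the kit was validated. These samples come from domestic goats, which the manufacturer covers, so the technician's plan is correct.

The check matters because a blocking assay produces a reading with serum from any species, whether or not its settings suit that species. Dolphin sera run at livestock dilutions can give false positives, probably because concentrated serum hinders the kit's antibody through nonspecific or cross-reactive blocking. Such samples need a dilution established with known negative and culture-confirmed animals. For goats, the manufacturer has already established the conditions, and extra dilution could hide a weak antibody response.

Proceed with the routine test.

1. Bring the reagents to room temperature, and record each animal's position on the plate.
2. Dilute the sera as the insert directs for goats. Load them alongside the kit's positive and negative controls, preferably in duplicate.
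3. Follow the stated incubation, washing, conjugate and substrate steps. Stop the reaction and read the optical densities at the specified wavelength.
4. Confirm that the controls meet the kit's acceptance criteria. Repeat the plate if they fail, and repeat any sample whose duplicates disagree.
5. Calculate percent inhibition as 100 × (1 − sample optical density / negative control optical density).
6. Classify each animal using the 40% cut-off, as the insert directs.
7. Refer any reactor to the zoo's veterinarian for confirmatory testing and any required notification. Antibodies indicate exposure and do not by themselves prove current infection.

Report the results with the kit name, dilution and cut-off. If the controls pass and all the samples fall below the cut-off, tell the curator that no Brucella antibodies were detected.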